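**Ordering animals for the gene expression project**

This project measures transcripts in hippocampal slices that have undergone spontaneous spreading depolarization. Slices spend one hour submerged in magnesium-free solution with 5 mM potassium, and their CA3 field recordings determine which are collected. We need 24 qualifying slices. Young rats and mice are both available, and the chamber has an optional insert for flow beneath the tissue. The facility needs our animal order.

Order mice and fit the insert.

1. Leave rats out of the budget. Even young ones give mainly seizure-like events when submerged, so a larger order could still supply almost no qualifying tissue.
2. Superfuse both faces, because roughly 80% of mouse slices then develop spreading depolarization, compared with roughly 20% otherwise.
3. Divide the target by the yield. Plan on 24/0.8 = 30 slices, where top-only flow would require 120, then divide by the slices you can record per mouse.
4. Confirm the yield in your first sessions, since these estimates rest on limited evidence.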